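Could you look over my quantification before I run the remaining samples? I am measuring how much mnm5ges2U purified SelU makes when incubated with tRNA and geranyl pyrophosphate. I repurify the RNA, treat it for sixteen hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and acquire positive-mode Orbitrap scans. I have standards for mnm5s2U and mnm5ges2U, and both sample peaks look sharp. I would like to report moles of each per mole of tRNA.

Add m/z 458.1 and 594.2 to your ion list before calculating anything. Your digestion can release part of both nucleosides as unidentified products 154 Da heavier, so two well-calibrated peaks may still undercount substrate and product. Long incubation reduces resistant dinucleotides to several percent or less, but breaking them apparently also produces the heavier species.

1. Extract three protonated ions per target. For mnm5s2U, use 304.096 for the nucleoside, about 458.1 for the heavier product and 610.121 for the dinucleotide with uridine. For mnm5ges2U, use 440.221, about 594.2 and 746.247.

2. Look at all retention times, since the forms may elute apart. Only the nominal 154 shift is known, so begin with ±0.2 and tighten around the mass you measure.

3. Accept a peak if its isotope pattern fits, it gives fragments of the modified base, and it is missing from a blank containing only the digestion enzymes.

4. For each target, calculate total = A(free)/R(free) + A(+154)/R(+154) + A(dinucleotide)/R(dinucleotide), where A is area and R is area per mole. Your standards supply only R(free). If you use that value throughout, call the result semiquantitative.

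5. Digest aliquots with different enzyme doses and for different times. The total should hold steady as the forms shift. Ideally, include a known amount of an oligonucleotide carrying the modification. A free-nucleoside spike bypasses cleavage and can look perfect despite this loss.

6. If the additional forms are negligible, keep your present calibration. If they are substantial and you cannot calibrate them, validate a different digestion, give the free amounts as lower bounds, or claim detection only.

Knowledge of the heavier products rests on one laboratory's qualitative negative-mode work, and the positive ions above are calculated. Their structure and abundance are unsettled, so check your own digests and avoid any blanket correction.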